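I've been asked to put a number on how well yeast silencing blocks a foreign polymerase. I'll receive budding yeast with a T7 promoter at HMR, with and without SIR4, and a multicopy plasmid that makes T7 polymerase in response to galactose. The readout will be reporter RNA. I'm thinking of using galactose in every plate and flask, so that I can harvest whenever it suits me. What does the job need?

First, it needs me to give up that convenience. Continuous galactose would show roughly 2.5-fold repression where a two-hour induction shows roughly 200-fold. The reason isn't known, but I don't need it to avoid understating the block.

So I'll keep galactose out of the starters and use 2% raffinose with selection. At about OD600 0.7 I'll save an uninduced aliquot, bring galactose to 2% from a warm 20% stock, and dilute with galactose medium as needed to hold the density. I'll take an early series and compare at two hours, provided the sir4∆ signal is strong.

Then comes random-primed RT-qPCR on total RNA. My number is reporter/ACT1 in sir4∆ divided by reporter/ACT1 in SIR+, or a lower bound if SIR+ is undetectable. I also want cells without polymerase for background, and a blot showing equal polymerase induction.

I could justify continuous growth only if it matched the early ratio in these strains at the same density, which I don't expect. I'm going with timed induction, and every ratio gets its time attached.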